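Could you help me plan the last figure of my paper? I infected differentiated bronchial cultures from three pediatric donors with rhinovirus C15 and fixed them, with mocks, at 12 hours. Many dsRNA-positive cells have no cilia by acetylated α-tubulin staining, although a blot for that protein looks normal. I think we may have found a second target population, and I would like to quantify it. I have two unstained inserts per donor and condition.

Use those inserts to find out whether the bare cells belong to the ciliated lineage. Twelve hours of rhinovirus C infection can redistribute acetylated tubulin away from the apex while FOXJ1 stays roughly steady, creating an apparent non-ciliated population. Your blot cannot exclude this, because the total amount barely changes.

Begin with a four-color stain for nuclei, dsRNA, FOXJ1 and acetylated tubulin. Mouse J2 (IgG2a) at 1:1000 and mouse 2A5 (IgG1) at 1:200 work together with isotype-specific secondaries. Finish with a directly conjugated tubulin antibody. Define FOXJ1 positivity for each child using tufted versus untufted mock cells.

Next, take top-to-bottom stacks with a spacing of at most 1 µm. Find the nucleus belonging to each dsRNA signal in orthogonal slices. Most signals surround the nucleus, but expect roughly one in five to form a peripheral ring with the nucleus shifted apically.

The scoring rule matters most. A FOXJ1-positive cell is ciliated even without a tuft, and its tubulin pattern (apical, dispersed or absent) is a separate result. Only cells missing both FOXJ1 and a tuft are non-ciliated. Include unmistakably tufted FOXJ1-negative cells as ciliated and flag them. Report untraceable cells apart.

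Then plot, by donor, the number of ciliated infected cells over the number of scorable infected cells, next to the same fraction based on tufts. The gap shows how much your original criterion missed.

Finally, test the interpretation, since it rests on limited data and not every lab sees it. FOXJ1 also appears before cilia grow, so measure the tuftless share of FOXJ1-positive cells in infected cells, uninfected neighbors and mocks. A surplus with dispersed tubulin among infected cells argues for damage over immaturity. If FOXJ1 is often missing from tufted infected cells, question its stability. In the legend, say that apical staining was lost, without claiming cilia were shed, and note that detached cells were not counted.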